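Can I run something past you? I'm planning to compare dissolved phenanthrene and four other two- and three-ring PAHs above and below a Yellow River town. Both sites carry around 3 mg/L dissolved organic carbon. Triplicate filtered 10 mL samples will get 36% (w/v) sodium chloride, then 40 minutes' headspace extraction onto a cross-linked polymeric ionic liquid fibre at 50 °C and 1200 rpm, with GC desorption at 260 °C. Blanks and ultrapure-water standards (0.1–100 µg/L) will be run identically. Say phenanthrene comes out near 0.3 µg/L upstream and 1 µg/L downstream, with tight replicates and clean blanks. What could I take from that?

Let's ask whether the fibre sees river water differently from our standards. Dissolved organic matter could hold phenanthrene back from the headspace. With a rough binding coefficient of 10,000 L/kg carbon and 3 mg/L carbon, we get about 3% bound. Even if salt strengthened binding severalfold, we would lose perhaps 10–20%, and similarly at both sites. To manufacture this contrast, we would need about 70% hidden upstream and almost none downstream, which is implausible at the same carbon level.

Could other compounds crowd the coating? We are sampling the headspace, so humic material never reaches the fibre, and trace volatiles are unlikely to exhaust its capacity. Near-saturating salt also swamps any natural difference in ionic strength between samples and standards.

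So we can take the result at face value: dissolved phenanthrene is roughly threefold higher downstream, by about 0.7 µg/L, with both values inside the calibration range. That is consistent with an input along the town's reach at the time of sampling, although it doesn't identify the source or include particle-bound PAHs removed by filtration. The other four compounds need their own comparisons.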